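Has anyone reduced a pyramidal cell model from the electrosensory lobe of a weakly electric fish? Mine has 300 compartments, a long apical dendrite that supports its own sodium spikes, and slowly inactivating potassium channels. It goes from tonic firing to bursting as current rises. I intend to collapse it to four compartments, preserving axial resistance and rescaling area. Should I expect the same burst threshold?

Your firing pattern comes from an exchange between two spiking regions, and collapsing branches tends to shorten the route between them. Area rescaling leaves that route short. In other cells this can wipe out an entire mode, probably because the regions become too closely coupled.

I'd therefore suspect that bringing your apical membrane toward the soma will move the threshold, or remove the transition altogether. I can't tell you the direction. Short Purkinje models lose tonic firing, short neocortical pyramidal models can lose bursting, and both involve dendritic calcium spikes, whereas yours uses sodium. The danger is that you would blame the potassium channels for a geometrical error and retune them.

To find out, run identical current steps through the full and collapsed models, comparing somatic and dendritic voltages. If they disagree, insert a single long, thin compartment with the dendrite's active and passive properties just after the soma. That can repair a Purkinje reduction where extra dendritic load cannot, though it needs testing in your cell. Tune its length at your own axial resistivity, recalculating the area factor each time. If bursts are absent, explore shorter as well as longer values, and keep a length only when tonic firing, bursting and the current at the transition all match the full model.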